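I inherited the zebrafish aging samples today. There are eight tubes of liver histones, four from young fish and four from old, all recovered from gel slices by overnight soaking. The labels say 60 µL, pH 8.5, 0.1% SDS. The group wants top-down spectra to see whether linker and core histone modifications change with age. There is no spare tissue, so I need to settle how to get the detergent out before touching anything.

My reflex is to crash the protein out with acetone, but these histones are sitting in base. I could end up without detectable H1 and with +98 Da ladders masquerading as modifications, probably from acetone condensation products. Making it colder or quicker is no dependable fix.

So I will use trichloroacetic acid, which should bring H1 down in a form that dissolves again. For 60 µL, I need 20 µL of 100% (w/v), added dropwise, to make about 25%. After mixing and 30 minutes on ice, I will spin for 10 minutes at 10,000 × g and 4 °C. Only that acidic pellet gets acetone, as two ice-cold 500 µL rinses with cold five-minute spins at 16,000 × g. I will air-dry it, dissolve it in water and dry it under vacuum, so the solvent is gone before the pH 9 ammonium acetate goes in.

This rests on little evidence, and my loads may be small. A five-histone standard at matching load goes first, to check H1, H4 recovery and satellites.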